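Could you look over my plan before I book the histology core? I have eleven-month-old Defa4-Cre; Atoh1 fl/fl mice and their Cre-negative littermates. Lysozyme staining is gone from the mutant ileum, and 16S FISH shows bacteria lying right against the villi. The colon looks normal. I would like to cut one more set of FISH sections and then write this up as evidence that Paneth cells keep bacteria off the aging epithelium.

Check which cells are missing first. With age, this cross can lose secretory cells broadly in the small intestine while sparing the colon, so absent mucus could explain your images. Stain ileum for MUC2 and chromogranin A, using each animal's colon as a positive control, and compare counts per crypt-villus unit with littermates. Evidence on timing is thin, so let those counts decide. If goblet and enteroendocrine cells are depleted, report small intestinal secretory loss. For the Paneth claim, repeat the FISH in 6–10-week-old mutants shown to retain both lineages.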